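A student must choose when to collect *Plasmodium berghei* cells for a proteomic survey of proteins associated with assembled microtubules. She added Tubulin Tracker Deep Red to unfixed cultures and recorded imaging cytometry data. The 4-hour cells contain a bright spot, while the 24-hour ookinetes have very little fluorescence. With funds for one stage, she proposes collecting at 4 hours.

**1. Do the images justify her choice?**

They do not. Ookinetes contain about 60 subpellicular microtubules but apparently exclude the dye while intact. Her choice would miss the mature array.

**2. What should she do before committing?**

She should partially permeabilize needle-dispersed ookinetes with 250 µg/mL L-α-lysophosphatidylcholine for 2 minutes, then wash. Next comes staining with 1:2000 tracker and Cy3 anti-P25 for 45 minutes at room temperature. These steps use PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. She should acquire as before, gating on P25 and shape regardless of tubulin signal. Because the evidence is qualitative and laboratories disagree, she must check the effect against an untreated aliquot.

**3. Which result should guide collection?**

Peripheral staining that appears after treatment, even in only some cells, supports choosing 24 hours for array-associated proteins. She should note the fraction labeled and verify the array by fixed-cell immunofluorescence. Ranking stages by brightness remains invalid, since uptake affects intensity.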